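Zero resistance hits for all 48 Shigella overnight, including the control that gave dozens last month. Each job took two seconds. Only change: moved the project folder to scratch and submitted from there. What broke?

Most likely the move broke a path, so the jobs quit without searching. Read one job's error log, then check these in order:

1. A relative path to the database, inputs or environment no longer resolves. Replace it with an absolute path.
2. The inputs are broken symlinks or empty files. Run ls -lL on them, then relink or recopy.
3. The compute nodes can't read or write that scratch location. Test from an interactive job, then fix permissions or use shared scratch.

If the log is blank, run the control by hand on a compute node, or fall back to the old location. Before resubmitting, delete the empty outputs so they aren't treated as finished, and add set -euo pipefail so failures stop the script.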